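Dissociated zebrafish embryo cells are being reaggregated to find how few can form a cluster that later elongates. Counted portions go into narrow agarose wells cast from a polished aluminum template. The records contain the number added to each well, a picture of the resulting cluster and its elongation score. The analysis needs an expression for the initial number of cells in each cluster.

Most people would set the initial number, N, equal to the number added, D. Yet each cell must pass walls that template removal may have torn. Even non-adhesive agarose from a polished template can snag cells for days, while the remainder cluster normally.

Before division, every cell is either inside the cluster or among the W cells outside it. Hence N = D − W, and D is only an upper bound. W might approach half of D, but evidence is sparse. Count it by imaging several wells per casting batch from rim to floor at your starting time.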